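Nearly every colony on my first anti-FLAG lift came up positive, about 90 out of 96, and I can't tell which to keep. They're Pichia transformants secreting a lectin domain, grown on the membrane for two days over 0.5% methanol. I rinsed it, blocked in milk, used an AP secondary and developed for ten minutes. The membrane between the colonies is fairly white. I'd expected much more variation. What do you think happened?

Most likely the transformation worked and the lift saturated. Getting 90 expressers from 96 selected transformants is reasonable, and most will be similar single-copy clones. Two days of capture can then hide the few better ones. The white background argues against poor blocking, and the six negatives, if they grew normally, argue against staining of the yeast itself.

I'd repeat it this way:

1. Spot 2 µL of each clone at an OD600 of about 1 in duplicate, including the parent or an empty-vector strain. Grow overnight, then induce for a day.
2. Capture on fresh nitrocellulose for about one hour, then on another sheet for four hours.
3. Wash off all cells with TBST and stain as before, stopping as soon as differences appear, often within one to three minutes.
4. Process a spare strip of clones without primary. Color there suggests yeast phosphatase or direct binding of the secondary, possibly by your lectin. If the parent also stains, wash the cells off more thoroughly. If only transformants do, add the lectin's competing sugar.

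Keep the eight to twelve that appear earliest, and compare their supernatants by anti-FLAG Western after 48 to 72 hours of liquid induction. If they still look alike, take any dozen positives forward, since they may really be equivalent.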